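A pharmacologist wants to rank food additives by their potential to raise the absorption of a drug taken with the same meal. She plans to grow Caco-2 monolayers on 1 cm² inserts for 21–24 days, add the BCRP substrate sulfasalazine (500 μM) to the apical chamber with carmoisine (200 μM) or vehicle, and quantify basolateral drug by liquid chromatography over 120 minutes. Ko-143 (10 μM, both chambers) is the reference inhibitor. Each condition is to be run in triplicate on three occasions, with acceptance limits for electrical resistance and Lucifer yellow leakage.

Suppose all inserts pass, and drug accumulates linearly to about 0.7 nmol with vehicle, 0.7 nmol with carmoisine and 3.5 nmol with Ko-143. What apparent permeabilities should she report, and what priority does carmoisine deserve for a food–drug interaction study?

Apparent permeability is flux divided by area and donor concentration. With vehicle, 0.7 nmol divided by (7,200 s × 1 cm² × 500 nmol/cm³) gives 1.9 × 10⁻⁷ cm/s. Less than roughly 2% of a typical apical dose crosses even with Ko-143, so sink conditions hold.

If the negative result were wrong, the likeliest unseen step would be carmoisine reaching BCRP. This charged disulfonate enters cells poorly, and the response to permeant Ko-143 says nothing about its access. Dosing both sides might reveal inhibition, but that would matter only if enterocytes met substantial carmoisine from the blood. Little intact dye is absorbed, so apical dosing reproduces the relevant exposure. The concentration, about 100 mg/L, is also reasonably generous for a meal.

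Alternatively, blocked uptake could conceal blocked efflux. That would require the two effects to cancel almost exactly, and would still mean no net rise in transport. The fivefold Ko-143 response shows ample room to detect one.

She should report about 1.9 × 10⁻⁷ cm/s for both vehicle and carmoisine, and 9.7 × 10⁻⁷ cm/s for Ko-143, giving ratios of 1.0 and 5.0. Carmoisine deserves low priority for a study of increased absorption through BCRP inhibition.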